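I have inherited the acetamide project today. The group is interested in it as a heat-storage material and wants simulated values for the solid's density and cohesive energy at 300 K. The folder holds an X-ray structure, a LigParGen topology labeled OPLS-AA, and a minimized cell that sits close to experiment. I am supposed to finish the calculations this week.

That label tells me little, because LigParGen computes its own charges and effectively makes another force field. With urea, its stronger charges appear to turn the crystal into a dense amorphous solid, while minimized lengths and cohesive energy still look respectable. Acetamide may be fine, but I have to find out.

I'll compare the amide charges with tabulated OPLS-AA and run that model as a control. Each gets 10 ns at 300 K and 1 bar, with five cells per side and independently scaling axes. I'll report numbers only where the experimental packing survives.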